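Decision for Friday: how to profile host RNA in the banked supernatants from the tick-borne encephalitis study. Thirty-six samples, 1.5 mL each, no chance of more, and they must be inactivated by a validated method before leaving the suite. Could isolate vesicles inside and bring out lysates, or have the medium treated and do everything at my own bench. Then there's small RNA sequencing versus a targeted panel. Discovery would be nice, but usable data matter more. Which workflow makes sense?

I'd isolate vesicles inside, bring out lysates and run a targeted panel. Treating the medium with detergent, fixative or high heat can damage vesicles or their RNA, and 1.5 mL may give too little for reliable sequencing.

Thaw once, clear at 2,000 g for 10 minutes in sealed buckets, and use a membrane affinity column such as exoRNeasy, which ends in phenol-guanidine lysis. Before Friday, confirm with biosafety that your validation covers that reagent, ratio, contact time and sample type. Virions will co-purify, so describe the material as vesicle-enriched.

Add cel-miR-39 after lysis, elute in about 14 µL, and run 20 to 40 miRNAs by RT-qPCR, with preamplification if needed. Balance groups across batches, include a medium-only control, and normalise to several stable miRNAs, using the spike-in to track recovery.

Rehearse on spare medium of the same type and volume first. Freeze half of each real eluate, and sequence those halves only if the pilot gives good low-input libraries.

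If virion RNA must go, pilot adding RNase A (1 U/mL) and heating at 56°C for an hour before isolation, mocks included. This opens West Nile virions to digestion while vesicles survive, but may not transfer to your virus. Check plaque assay, viral RT-PCR and host RNA recovery on spare medium, and keep the validated lysis.

If total extracellular RNA would answer your question, or handling inside is impractical, lyse the medium directly, typically with three volumes of TRIzol LS if validated, and extract at your bench. That is simpler, but you can no longer attribute the RNA to vesicles.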